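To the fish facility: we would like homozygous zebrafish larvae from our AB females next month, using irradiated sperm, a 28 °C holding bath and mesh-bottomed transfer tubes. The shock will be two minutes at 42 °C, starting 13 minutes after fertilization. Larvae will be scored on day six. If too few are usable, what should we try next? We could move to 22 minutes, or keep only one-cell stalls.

Both fallbacks rely on evidence that the treatment achieves its purpose: one is another accepted setting, and the other is a stricter sign of its action. Neither measures injury. When a cell passes quickly through different states, two settings can be equally effective and both badly tolerated, with a gentler one between them.

At 13 minutes you would heat converging pronuclei, and at 22 the start of mitosis. Both are sensitive stages, so a second disappointment might persuade you that your females are unsuitable. Discarding two-cell stalls would just lose embryos, because either kind can develop normally.

We suggest 18 minutes, and would try it first. The stage heated governs health, and tolerance is highest, for reasons still unknown, in the two minutes or so separating pronuclear fusion from prophase. To locate that gap in your hands, fix unshocked embryos every two minutes from 10 to 30, and stain DNA, α-tubulin and γ-tubulin. Then shock siblings at two-minute steps around the end of fusion, including 13 and 22. Evidence for the larval benefit is thin, so compare inflated swim bladders per treated embryo before scaling up.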